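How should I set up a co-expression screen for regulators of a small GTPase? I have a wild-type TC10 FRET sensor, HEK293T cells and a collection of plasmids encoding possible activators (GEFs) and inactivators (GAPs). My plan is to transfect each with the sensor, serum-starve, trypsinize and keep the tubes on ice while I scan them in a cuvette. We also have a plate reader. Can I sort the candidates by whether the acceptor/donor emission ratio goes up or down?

The starting signal of this sensor depends on how you prepare the cells. Overexpressed in HEK293T, it reads nearly fully active in fixed, attached monolayers, but at baseline in starved, trypsinized, chilled suspensions. Lost adhesion is the likely reason, though starvation could also account for it.

Your tubes would therefore start at the floor, where a real GAP would look ineffective. Attached cells have the opposite limitation, leaving a GEF little room to raise the signal. Split the screen in two.

For the GAP candidates:

1. Grow cells on poly-L-lysine-coated plates. Transfect sensor alone, sensor with each candidate, and sensor with p50RhoGAP as a positive control.
2. Leave them unstarved. At 48 hours after transfection, fix them in place with 1.0% formaldehyde in PBS for 15 minutes.
3. Wash twice with PBS and read immediately in the plate.
4. Look for an acceptor/donor ratio below that of sensor alone.

For the GEF candidates:

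1. Starting 48 hours after transfection, serum-starve for 6 hours in medium containing 2.0% bovine serum albumin.
2. Wash with PBS, trypsinize briefly and resuspend in cold PBS.
3. Keep the unfixed cells on ice until you scan them.
4. Look for a ratio above that of identically prepared sensor-only cells.

**Follow-up:** Is that certain to catch everything?

**Reply:** No, but you can rely on the two starting levels for this sensor in HEK293T. You also have a dependable control, since p50RhoGAP lowers the signal in the fixed plates, and several GEFs do raise it in the suspensions. A GEF that needs adhesion or serum could still slip through, so a flat result doesn't exclude one. Put your GAP candidates on plates and save the cuvette for the GEFs.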